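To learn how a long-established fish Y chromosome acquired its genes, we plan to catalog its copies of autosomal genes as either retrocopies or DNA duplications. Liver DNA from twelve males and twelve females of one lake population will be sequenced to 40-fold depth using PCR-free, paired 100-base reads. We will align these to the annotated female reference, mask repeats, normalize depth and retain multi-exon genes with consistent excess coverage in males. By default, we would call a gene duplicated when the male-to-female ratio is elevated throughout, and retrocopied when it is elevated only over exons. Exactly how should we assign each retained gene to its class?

We start with the expected signal. Two autosomal copies give 40-fold depth, so one Y copy adds 20-fold and raises the male-to-female ratio to 1.5. With twelve fish per sex, sampling noise is small beside that increase. PCR-free libraries limit GC bias, which should largely cancel between the sexes anyway.

However, we see the extra depth only where Y reads still align to the autosomal parent. Suppose an old copy has diverged by 10–20% at neutral sites. A 100-base intronic read then carries ten to twenty mismatches, plus indels, and will often be clipped or lost. Coding sequence under purifying selection might differ by only a few percent and still map. We would see nearly 1.5 over exons and nearly 1.0 over introns, although the copy retains every intron. The actual divergence is a guess, but it is plausible for a long-established Y, and the error would preferentially turn our oldest duplications into apparent retrocopies. More depth would not repair it.

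What separates the two origins is the sequence adjoining each Y exon. We have about 240-fold pooled coverage per Y copy, and reads or mates anchored in exons extend into their neighbors however diverged those are. Because we sequenced DNA, liver transcripts should not supply spliced junctions, while the females let us recognize retrocopies elsewhere in the genome.

The default thus risks systematic misclassification, and we should use depth only to nominate genes. For each, we assemble the Y copy from reads carrying male-specific variants, including their clipped ends and unmapped mates. We call a retrocopy when male-specific sequence joins exons directly at the parent's splice junctions, and a DNA duplication when Y exons continue into intronic sequence at those boundaries, even if it no longer aligns to the reference. Genes showing both structures on separate copies receive both labels, and those without informative boundaries remain unclassified.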